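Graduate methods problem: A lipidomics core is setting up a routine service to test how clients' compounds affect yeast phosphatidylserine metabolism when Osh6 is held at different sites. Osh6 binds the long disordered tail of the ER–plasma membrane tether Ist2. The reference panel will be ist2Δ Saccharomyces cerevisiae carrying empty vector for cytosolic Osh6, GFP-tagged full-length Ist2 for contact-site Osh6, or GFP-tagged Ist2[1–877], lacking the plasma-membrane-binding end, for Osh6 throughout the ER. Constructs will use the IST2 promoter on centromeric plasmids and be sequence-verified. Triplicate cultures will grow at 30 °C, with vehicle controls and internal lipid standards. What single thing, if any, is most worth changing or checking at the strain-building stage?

The panel depends on Osh6 occupying three different locations, whereas sequencing establishes only that the intended Ist2 proteins are encoded. Centromeric plasmids and the native promoter make gross overexpression unlikely, and selection limits plasmid loss. Vehicle controls and internal standards cover solvent effects and lipid recovery, but say nothing about location.

Without Ist2, Osh6 loses its main cortical anchor and should be largely cytosolic. Full-length Ist2 should restore it to contact sites. The truncation should still bind Osh6, since the binding segment lies, from memory, around residues 720–750, well upstream of the cut.

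The less certain step is where the truncated complex ends up. Ist2[1–877] is inserted into the ER and lacks its own plasma membrane anchor, but much of the yeast ER is still held against that membrane by Scs2, Scs22 and the tricalbins. Molecules diffusing into those regions carry a long, flexible tail that can still bring Osh6 within reach of the plasma membrane. Moreover, Osh6 itself binds that membrane transiently when exchanging phosphatidylserine and PI4P, so it could partly replace the deleted anchor and retain the complex at the cortex. Alternatively, if the truncated protein is less abundant, much of the Osh6 could remain cytosolic.

The third strain could thus duplicate either of the other two. Lipid measurements would not resolve this, because similar profiles could mean either that location does not matter or that Osh6 never moved. GFP alone is also insufficient, since it reports only Ist2.

The main risk is therefore that the supposed ER-wide strain does not hold Osh6 throughout the ER, which would misdirect the interpretation of every client's results. The one check worth making is to image endogenous Osh6 with a functional red tag alongside GFP in all three strains under assay conditions, comparing cortical, perinuclear and cytosolic signal. The truncation should be accepted only if it clearly shifts Osh6 onto the perinuclear ER, and even then described as redistributing Osh6 without excluding it from contacts.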